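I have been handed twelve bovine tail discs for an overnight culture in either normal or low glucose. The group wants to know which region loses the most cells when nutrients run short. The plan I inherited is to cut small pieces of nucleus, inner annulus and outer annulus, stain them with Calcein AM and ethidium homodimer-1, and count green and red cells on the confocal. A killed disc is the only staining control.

Would healthy outer annulus even turn green? Calcein can miss its live cells in small pieces, probably through poor penetration, while ethidium still labels dead ones. Tissue that is about 90% alive can read a few percent, which I would blame on starvation. A killed disc looks red either way, so I need fresh, live controls for every region.

I will treat all the 3–5 mm pieces with 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. Next comes an hour in serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium, at 37°C in darkness. After two washes I will image immediately, fixing settings on both controls. Viability is 100 × green/(green + red), from at least three fields per piece, away from cutting damage.

Fresh regions should exceed roughly 85%, and killed tissue should be near zero. If fresh annulus reads low, I must fix penetration first. Evidence that digestion spares dead cells is thin, so I will compare red counts in digested and undigested killed pieces.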